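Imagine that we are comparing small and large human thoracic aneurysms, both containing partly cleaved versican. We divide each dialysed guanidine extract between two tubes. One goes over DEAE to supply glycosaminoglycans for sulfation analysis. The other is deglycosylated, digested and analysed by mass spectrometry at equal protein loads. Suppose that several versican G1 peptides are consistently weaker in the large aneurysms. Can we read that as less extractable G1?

Whenever you see weak G1 signal from an aneurysm, ask what the sample passed through on its way to the instrument. Trouble arises when the peptides come from the high-salt peak of an anion-exchange column. That peak favours molecules rich in glycosaminoglycan, and versikine, the G1 fragment cut from versican, is separated from it. More cleavage can then look like less protein.

Now follow our two tubes. The column handled only the material for sulfation analysis. Our peptides came from the other tube, where cleaved G1 and G1 still attached to large versican were digested together. Nothing sorted them by charge, so both contribute to the signal.

We can therefore analyse these data in the ordinary way. We compare the G1 intensities across patients, test the group difference and present it alongside the other domains and the versican total. If the difference holds against the variation between patients, we conclude that the large aneurysms have less versican G1 per unit of extracted protein.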